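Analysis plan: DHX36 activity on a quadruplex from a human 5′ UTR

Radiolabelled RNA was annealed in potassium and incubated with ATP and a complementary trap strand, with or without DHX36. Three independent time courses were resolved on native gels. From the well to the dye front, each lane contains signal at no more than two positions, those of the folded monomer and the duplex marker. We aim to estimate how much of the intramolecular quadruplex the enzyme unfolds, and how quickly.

We will calculate the duplex fraction as D/(D + M), where D and M are the background-corrected duplex and monomer intensities. Duplex overstates intramolecular unfolding when an intermolecular quadruplex, usually seen as a slower band, also supplies product. Our lanes contain no such species at any time, so duplex gained equals monomer lost and the standard ratio is adequate.

We will plot this fraction against time, fit a single exponential to each replicate, and report the amplitudes and apparent rates with DHX36 alongside the results for trap alone.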